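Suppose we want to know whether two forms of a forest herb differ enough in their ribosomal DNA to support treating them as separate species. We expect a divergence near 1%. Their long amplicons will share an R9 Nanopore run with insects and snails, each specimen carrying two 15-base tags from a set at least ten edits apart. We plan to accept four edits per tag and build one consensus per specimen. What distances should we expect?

Taken at face value, those distances could pass off error as divergence. Tags are read as noisily as inserts, so a wider tolerance recovers more reads. But each extra edit also weakens the evidence of a read's origin, and at four, samples mix despite the spacing. Expect plant consensus error around 2%, against 0.2% at two edits, probably because foreign reads corrupt the consensus. Resolving 1% requires error well below 1%. Therefore require both tags, allow two edits each, and sequence enough for 100 or more filtered reads per specimen.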